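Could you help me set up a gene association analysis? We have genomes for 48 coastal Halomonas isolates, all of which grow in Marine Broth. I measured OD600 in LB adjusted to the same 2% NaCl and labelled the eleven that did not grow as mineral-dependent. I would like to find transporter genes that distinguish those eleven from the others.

The usual approach matches NaCl and attributes any failure to missing minerals, but that assumes salt requirements stay fixed between media. Halomonas often needs more NaCl in LB. Around three quarters of your negatives might grow with extra salt alone, so revisit the labels before testing genes.

1. Retest every isolate in 8% LB, containing 10 g tryptone, 5 g yeast extract and 80 g NaCl altogether per litre. Keep 2% LB as the alternative and Marine Broth as the viability control.
2. Use whichever of 28 °C and 37 °C is closer to the isolation temperature, and wait two weeks before calling a frozen inoculum negative.
3. Passage new growers again in the same recipe. Relabel those that persist as growing in LB at 8% NaCl.
4. Try individual minerals on isolates failing both concentrations. Reserve "mineral-dependent" for those that an addition restores.

Then count what remains, because you may have too few cases for an association analysis. Needing extra salt in LB could be analysed as a separate trait, though its mechanism is unknown.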